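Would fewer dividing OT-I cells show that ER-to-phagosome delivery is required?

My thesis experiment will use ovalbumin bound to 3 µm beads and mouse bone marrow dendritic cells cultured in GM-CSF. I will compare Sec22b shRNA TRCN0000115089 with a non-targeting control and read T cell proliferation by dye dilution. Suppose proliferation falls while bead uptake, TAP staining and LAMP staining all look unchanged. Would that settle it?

Proliferation data arise from peptide-MHC complexes on the dendritic cell surface, and the T cells respond without revealing which trafficking route supplied them. A drop could reflect any relevant route that your shRNA disturbs.

This one disturbs storage endosome markers. In your culture system, peripheral IRAP and syntaxin 6 staining all but disappears, even as TAP and LAMP stay normal. Cells that simply lack IRAP already cross-present badly and mature their phagosomes early, with ER proteins still arriving as usual. So your proposed result would not settle the question.

Double-label both groups for Sec22b and IRAP, and again for Sec22b and syntaxin 6. Acquire unsaturated confocal images without changing settings between samples, then make a scatter plot of each marker versus Sec22b, with every point a cell. A steep fall in depleted cells flags the confound, whereas steady signal makes it unlikely. A fall would not prove that IRAP loss caused your defect, or exclude a role for the ER.

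In the thesis, state that the knockdown reduces cross-presentation, and make the ER claim only if independent evidence backs it.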